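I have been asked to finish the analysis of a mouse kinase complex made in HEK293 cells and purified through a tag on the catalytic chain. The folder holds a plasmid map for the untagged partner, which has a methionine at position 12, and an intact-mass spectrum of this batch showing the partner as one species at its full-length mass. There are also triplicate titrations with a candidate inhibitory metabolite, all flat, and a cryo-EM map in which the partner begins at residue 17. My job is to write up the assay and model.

A map looks the same whether a terminus is moving or was never made, and a flat titration can also come from a subunit that lacks its regulatory end. That matters when an untagged chain with an early methionine is purified through its partner. Bases left over from cloning may shift initiation downstream, giving a shortened protein that assembles perfectly well. With an uncharacterized sample, I would remove those bases and compare the product with a deliberate truncation before trusting either result.

Here, a start at position 12 would remove eleven residues, or about 1.2 kDa. The spectrum would show that difference easily, and it shows only the full-length chain in this very batch. The terminus is present. Recloning and making a deletion control would answer a question that is already settled, so I will do the ordinary analysis.

First, I will subtract the assay blanks, take initial rates from the linear part of each trace, and divide by the amount of enzyme to get specific activities.

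Second, I will normalize each titration to its vehicle control and plot the replicates with their spread. I will not force an IC50 fit through flat data. The result is that the metabolite gives no detectable inhibition over the tested range under these conditions.

Third, I will build the partner from residue 17 onward, refine it and run the usual geometry and map-fit validation. The deposited sequence will include the whole chain, with residues 1–16 left unmodeled.

Fourth, I will describe those residues as present but unresolved, probably because they are mobile, and include the spectrum as support. I will not claim that they are always disordered, since a terminus can become ordered when a suitable ligand binds.

I can start on the figures today with the data I have.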